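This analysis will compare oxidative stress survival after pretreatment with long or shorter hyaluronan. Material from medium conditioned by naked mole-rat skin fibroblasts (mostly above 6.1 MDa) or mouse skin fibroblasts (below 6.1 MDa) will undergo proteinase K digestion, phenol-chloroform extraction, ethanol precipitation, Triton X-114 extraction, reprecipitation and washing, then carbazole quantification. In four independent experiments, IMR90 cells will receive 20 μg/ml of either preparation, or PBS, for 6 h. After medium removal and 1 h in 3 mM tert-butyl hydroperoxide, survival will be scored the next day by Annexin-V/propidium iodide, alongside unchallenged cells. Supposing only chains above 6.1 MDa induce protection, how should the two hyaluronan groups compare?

I start from what the stain reports, which is exposed phosphatidylserine and leaky membranes. It cannot tell me why a cell survived, so could something co-purified from one species' medium protect or harm the cells? It would have to survive the cleanup, differ substantially between preparations, and act strongly enough to outlast medium removal. Proteinase K and phenol-chloroform remove growth factors and antioxidant enzymes, Triton X-114 removes endotoxin and lipids, and the precipitations and washes remove most small molecules. Some nucleic acid and sulfated glycosaminoglycan could remain, but I have no particular reason to expect either to protect strongly. Direct scavenging is implausible, because even the entire dose is only about 50 μM in disaccharide units and is removed before 3 mM peroxide arrives. Toxic solvent or detergent residues would show in the unchallenged cells.

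I also wonder about dose, since carbazole detects uronic acid, including that in other glycosaminoglycans. This could overstate the hyaluronan somewhat, but the assay is essentially indifferent to chain length. A modest error would neither remove the long chains from the mole-rat sample nor add them to the mouse sample.

Could extraction shear the long chains? It would have to break most of them to erase the contrast. Gentle mixing and precipitation generally preserve very large polymers, so I would avoid vortexing and expect most to survive. If the active chains were absent, both groups should sit near PBS.

I therefore expect the mole-rat hyaluronan group to have a higher Annexin-V/propidium iodide double-negative fraction after challenge than the mouse group. The mouse group should resemble PBS, and unchallenged cells should be similarly viable throughout. The size of the advantage cannot be predicted from these facts. Losing it after hyaluronidase digestion would confirm the attribution, but the expected comparison stands as planned.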